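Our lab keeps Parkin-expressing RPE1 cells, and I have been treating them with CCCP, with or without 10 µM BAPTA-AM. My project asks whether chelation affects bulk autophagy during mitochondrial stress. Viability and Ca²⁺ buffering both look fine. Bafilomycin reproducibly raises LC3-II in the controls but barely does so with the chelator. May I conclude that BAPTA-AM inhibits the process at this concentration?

Yes. That concentration causes trouble when someone takes retained mitochondria as proof of a mitophagy-specific need for Ca²⁺, because stalled general autophagy produces the same picture. They need a dose that leaves flux near control levels.

Your subject is bulk autophagy itself, so reduced flux is the effect you set out to measure. Stay at 10 µM. Subtract normalized LC3-II without bafilomycin from its paired value with bafilomycin, compare treatments across independent repeats, and report that BAPTA-AM reduces autophagic flux under your conditions.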